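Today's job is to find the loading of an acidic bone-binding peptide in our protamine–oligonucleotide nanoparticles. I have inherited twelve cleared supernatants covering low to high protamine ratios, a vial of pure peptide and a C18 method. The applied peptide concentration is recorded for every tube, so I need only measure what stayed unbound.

Most people would calibrate with peptide in water. Without protamine, though, some peptide can lag into the next injection, flattening my curve and understating loading. More acetonitrile may not help. I will instead add 75 µg/mL protamine to all standards and cleared supernatants, diluting them equally, then calculate 100 × (1 − free/applied) from pre-spike concentrations. That level is supported by just one peptide, so I need clear vials, separated peaks, areas unchanged by further protamine, and negligible peptide in a protamine-only blank following my top spiked standard.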